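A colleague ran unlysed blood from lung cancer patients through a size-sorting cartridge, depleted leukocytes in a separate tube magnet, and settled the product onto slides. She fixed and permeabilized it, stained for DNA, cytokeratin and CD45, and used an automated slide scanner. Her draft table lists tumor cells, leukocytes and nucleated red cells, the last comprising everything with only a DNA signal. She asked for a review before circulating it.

As drafted, the table probably overstates nucleated red cells severalfold. Bare nuclei can survive size selection and have no surface antigens for the beads, whether the magnet is on a chip or beside a tube. They may form roughly two thirds of her double-negative row. That estimate has little evidence behind it and may shift with her cartridge, so she should measure it.

On fresh product, she should apply fluorescent concanavalin A before fixation, since permeabilization exposes internal membranes to the lectin. Control slides of intact cells and isolated nuclei will set the threshold and show whether the separation survives fixing. She also needs CD16 alongside CD45, glycophorin A, CD41 and a brightfield scan.

After tumor cells are excluded, lectin-only objects without cytoplasm count as bare nuclei. Leukocytes and erythroblasts must each show only their own marker. Megakaryocytes require CD41 alone, as an unbroken outline, and appropriate morphology. Everything else stays unclassified and could include marker-negative tumor cells.

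The new table should give counts per milliliter and shares of background. If coverage falls well below 90%, she should revisit staining and thresholds before ordering further antibodies.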